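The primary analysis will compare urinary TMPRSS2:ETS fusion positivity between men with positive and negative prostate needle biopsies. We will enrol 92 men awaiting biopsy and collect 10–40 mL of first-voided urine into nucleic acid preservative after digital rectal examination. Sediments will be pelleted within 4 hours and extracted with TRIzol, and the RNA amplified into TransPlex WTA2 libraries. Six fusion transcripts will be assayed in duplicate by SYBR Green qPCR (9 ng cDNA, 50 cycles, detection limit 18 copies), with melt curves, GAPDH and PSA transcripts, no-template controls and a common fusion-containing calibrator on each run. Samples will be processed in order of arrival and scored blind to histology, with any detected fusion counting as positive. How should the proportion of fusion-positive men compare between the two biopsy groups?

Let's follow the signal from prostate to tube. Roughly half of prostate cancers carry a TMPRSS2:ETS fusion, mostly involving ERG, while normal prostate essentially lacks it. Rectal examination pushes prostate cells into the first urine, so we have a good reason to expect a difference.

Could 50 cycles of SYBR Green, with any of six assays counting, erase it? Independent false-positive rates of 1% per assay would give us about 6% positive men in both groups. We would need considerably more to swamp the contrast. Melt curves should reject most primer artefacts, and no-template controls should reveal substantial carryover. Eighteen copies should appear well before cycle 50, so we have a basis for rejecting very late signals.

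We also lose some true positives through poor shedding or dropout during library amplification. PSA transcript identifies samples with too little prostate material, and these losses should shrink the gap without reversing it.

Finally, needles miss some cancers, and high-grade intraepithelial neoplasia can carry fusions. If roughly a fifth of biopsy-negative men have missed cancer and we detect fusions in 40% of those, that adds about 8% positivity, well below the cancer group's rate.

We should therefore see a higher fusion-positive proportion among biopsy-positive men, roughly 30 to 50% against 5 to 20%, driven mainly by TMPRSS2:ERG. With 92 men the size of that gap will be imprecise, and many men with cancer will test negative, but the comparison is sound as planned.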